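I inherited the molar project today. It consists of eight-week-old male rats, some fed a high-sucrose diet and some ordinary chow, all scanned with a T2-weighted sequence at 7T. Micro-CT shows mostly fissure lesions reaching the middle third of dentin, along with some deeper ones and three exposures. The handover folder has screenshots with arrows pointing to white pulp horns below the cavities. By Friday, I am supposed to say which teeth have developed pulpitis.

Those arrows cannot be my positives, because healthy horns at this age are almost always bright too. I will map that normal appearance in sound chow-fed teeth, then trace each carious tooth through neighboring slices. Anything confined to the horn gets recorded as indistinguishable from normal, and only histology can settle early pulpitis there. Brightness reaching further into the coronal pulp suggests advancing inflammation, even with an unchanged peak. At the exposures, I will look for a local dark patch, which would point to the worst inflammation of all.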